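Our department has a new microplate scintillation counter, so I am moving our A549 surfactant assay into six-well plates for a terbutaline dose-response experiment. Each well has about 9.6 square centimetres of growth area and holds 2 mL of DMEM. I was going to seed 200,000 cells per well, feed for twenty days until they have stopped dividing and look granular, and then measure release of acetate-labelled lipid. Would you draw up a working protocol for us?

Run the assay at one week, and cut the inoculum to about 29,000 cells per well. A549 cells left unsplit secrete most per unit protein around day 7. Near three weeks, they respire poorly and make little phosphatidylglycerol, and something like a third are dead or dying regardless of feeding. Arrested, lipid-laden cells can be poor secretors even when surfactant protein A is abundant. Your proposed density is also about seven times too high for this schedule and would probably hasten the deterioration.

1. Plate at roughly 3,000 cells per square centimetre, using low-glucose DMEM with 10% serum. Renew it every two to four days, and include extra wells that will receive no isotope.
2. Before the full dose series, harvest vehicle wells on days 4, 7 and 10, each after 48 hours with label. The expected peak is based on sparse evidence from dishes, and age and crowding have not been disentangled, so confirm it in your plates.
3. Unless that pilot points elsewhere, give each assay well 2 mL of serum-free medium containing 0.5 µCi/mL carbon-14 acetate on day 5. Time the terbutaline exposure to finish on day 7.
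4. On day 7, recover the medium and the cell layer separately. Extract the medium lipids for counting, determine cell protein, and run the cell lipids on thin-layer plates.
5. Multiply lipid counts per millilitre by 2 mL and divide by that well's protein. Confirm that dividing by cell number gives a similar dose trend.
6. Use the isotope-free wells for annexin V and propidium iodide staining at each dose. Extra counts that coincide with extra death may be membrane debris.
7. Inspect absolute incorporation before interpreting composition, as the phosphatidylcholine percentage can climb while labelling overall drops.

If phosphatidylglycerol synthesis becomes your priority, start labelling on day 2 and finish on day 4. With either schedule, the counts reflect two days of turnover, so do not report them as an instantaneous synthesis rate.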